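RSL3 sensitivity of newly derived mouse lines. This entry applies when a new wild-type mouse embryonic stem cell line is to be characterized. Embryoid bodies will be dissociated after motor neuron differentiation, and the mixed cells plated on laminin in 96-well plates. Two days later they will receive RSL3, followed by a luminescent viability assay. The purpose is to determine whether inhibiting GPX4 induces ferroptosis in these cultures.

1. Retain β-mercaptoethanol (BME) through growth and differentiation, when the goal is healthy cells.
2. Prepare treatment medium with antioxidant-free B27 and no BME. Changing the B27 alone is insufficient, because BME itself protects these cultures from RSL3 and makes them appear resistant.
3. Treat half of the first batch in the same medium with BME added. Results vary by laboratory, so we verify the effect here.
4. Dilute RSL3 twofold in each medium, from 2 µM to less than 1 nM. This brackets the roughly 10 nM that halves viability in BME's absence.
5. Replace the medium entirely and incubate for 24 hours. A half change leaves half the BME.
6. Run vehicle, cell-free blanks and RSL3 plus 1 µM ferrostatin-1 in both media, to reveal withdrawal injury, background and ferroptotic death.
7. Record both curves, their media and any withdrawal injury, since sensitivity depends on conditions.
8. If neither half dies, check for residual antioxidants and verify the drug on sensitive cells. If killing is equal, keep the routine medium. If BME reduces killing and ferrostatin-1 rescues the BME-free half, omit BME from subsequent treatments.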